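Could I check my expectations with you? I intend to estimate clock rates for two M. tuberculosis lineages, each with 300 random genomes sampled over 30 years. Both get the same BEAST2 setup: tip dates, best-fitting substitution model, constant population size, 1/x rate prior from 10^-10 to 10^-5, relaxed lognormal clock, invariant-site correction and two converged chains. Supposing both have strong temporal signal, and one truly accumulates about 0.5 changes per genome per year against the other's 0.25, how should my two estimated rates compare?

Let me put the rates into the units BEAST2 uses. Over roughly 4.4 million sites, 0.5 and 0.25 changes per genome per year are about 1.1 × 10^-7 and 5.7 × 10^-8 per site per year. Across 30 years, that gives about 15 and 7.5 changes along a line of descent. Even a thousand years would alter only about one site in ten thousand, so saturation is negligible, and the invariant-site correction keeps both estimates on the proper scale.

Could the rate prior decide the result? The slower rate is nearly 600 times the lower bound and the faster is about 90 times below the upper bound, so neither is truncated. The 1/x prior is flat on a logarithmic scale, giving equal weight to equal proportional intervals around either rate. It could matter if the dates were uninformative, but strong temporal signal means the likelihood should confine each rate to a small part of those five orders of magnitude.

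I also wonder about constant population size, which may describe an expanding lineage poorly. A mismatched tree prior can shift node ages and therefore rates. To erase your contrast, however, it would have to bias one lineage twofold relative to the other. With 300 dated genomes each and strong signal, I would roughly expect shifts of ten or twenty percent, probably partly in the same direction. A skyline run would show their size, but I see no reason to expect them to dominate.

So your estimates should differ by about twofold, in the correct order, near 1.1 × 10^-7 and 5.7 × 10^-8 changes per site per year, or slightly higher if you count only unmasked sites. The slower lineage will probably have somewhat greater relative uncertainty, and the ratio will not be exactly two, but the difference should reflect the real rates.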